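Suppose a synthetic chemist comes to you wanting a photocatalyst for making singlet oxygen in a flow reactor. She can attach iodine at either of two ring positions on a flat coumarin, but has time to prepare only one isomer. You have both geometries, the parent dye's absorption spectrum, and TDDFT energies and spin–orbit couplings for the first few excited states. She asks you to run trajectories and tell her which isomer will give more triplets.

Your recommendation depends on states you probably haven't computed yet. Those first ππ* states hardly couple to one another. Strong coupling comes from iodine lone-pair charge-transfer states, perhaps 2 eV higher. B3LYP may get the color right yet drop these by more than an electronvolt, inflating mixing, which goes as (coupling/gap)². So, for both isomers, locate the lone-pair and C–I σ* states with ADC(2). Demand a functional that places them reasonably, trying about half exact exchange, and include them in your trajectories. The effect on rankings is untested, so check yours with a second acceptable functional.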